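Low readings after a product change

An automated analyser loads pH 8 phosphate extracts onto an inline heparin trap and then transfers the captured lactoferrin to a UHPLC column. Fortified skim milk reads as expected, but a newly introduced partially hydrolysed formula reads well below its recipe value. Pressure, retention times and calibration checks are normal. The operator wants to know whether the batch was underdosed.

Low readings can arise from incomplete extraction or trapping, which clean calibrants cannot expose. Plain phosphate often suffices, but performance with hydrolysed formula differs between laboratories, for reasons still untested.

Spike the powder and extract twice, warm. If under about 90% of the addition returns, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together. Binding withstands this urea, but higher pH lowers recovery. Consider two or three extractions below 100 mg/100 g. Evidence is limited to one laboratory, so recheck recovery on your analyser before judging the batch.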